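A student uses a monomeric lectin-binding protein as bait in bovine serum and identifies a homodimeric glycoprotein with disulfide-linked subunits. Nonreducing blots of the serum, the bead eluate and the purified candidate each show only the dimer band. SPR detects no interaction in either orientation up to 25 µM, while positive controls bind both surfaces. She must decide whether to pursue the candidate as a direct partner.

Question 1: When can dimerization make both SPR orientations misleading?

Answer: It can do so when bait captures free subunits from the sample through an interface that the purified, noncovalent dimer buries.

Question 2: Could that explain her result?

Answer: No. Her subunits are covalently joined, and even the captured material was dimeric. SPR therefore tested the form she pulled down. An acid pulse would not break the disulfides anyway.

Question 3: What should she conclude?

Answer: She should report no detectable direct binding under these conditions and drop the candidate. Its recovery was probably indirect or nonspecific.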